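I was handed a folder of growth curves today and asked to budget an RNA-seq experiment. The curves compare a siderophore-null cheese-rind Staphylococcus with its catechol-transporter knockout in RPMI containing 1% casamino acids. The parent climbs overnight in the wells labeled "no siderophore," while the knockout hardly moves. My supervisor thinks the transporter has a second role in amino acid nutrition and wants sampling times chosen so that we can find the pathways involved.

Before I pick times, I need to know whether that label is true. Casamino acids can bring catechol-like iron carriers with them. The parent could be using those, in which case I would be paying to sequence an iron-starved knockout and calling the result amino acid metabolism.

I'll wash both strains and try four media: RPMI, RPMI with casamino acids, and each of those with 20 µM FeCl₃. If the supplement favors the parent and iron closes the gap, I'll suspect a carrier and confirm by complementing the knockout. A gap that survives iron would justify seeking another defect. The active compound is unidentified and I can't assume our bottle contains it, so this plate comes first.

If it points to iron, I'll move to plain RPMI, with just enough purified amino acids for good iron-replete growth if any are needed. There I should see both strains struggle unaided, both recover with iron, and only the parent recover with norepinephrine. I'll budget for sequencing only if something remains unexplained.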